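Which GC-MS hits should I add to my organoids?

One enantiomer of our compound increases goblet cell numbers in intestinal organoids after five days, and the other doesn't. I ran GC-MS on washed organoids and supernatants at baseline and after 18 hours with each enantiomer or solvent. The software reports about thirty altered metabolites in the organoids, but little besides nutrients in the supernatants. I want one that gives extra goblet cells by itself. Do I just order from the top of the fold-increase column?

That column can miss the molecule you want. Washed organoids contain only what they have kept, so a metabolite they start releasing can go down. Once diluted in the supernatant, it may be too faint for your deconvolution software to report, just as with LC-MS.

Let the inactive enantiomer set your order, provided it actually gets into the cells. Drop medium ingredients and changes also seen with solvent, then run ANOVA with Tukey's test on the rest. The top tier contains anything, up or down, for which the active enantiomer differs from both other treatments while those two look alike. Other differences between enantiomers come second. Shared responses come last, however large, since they also occur without extra goblet cells.

Next, open the raw supernatant chromatograms and integrate each candidate's quantifier ion at its retention time, with no minimum intensity. A rise earns promotion even when the organoid level fell. No signal is no reason for exclusion.

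Order the exact leaders and titrate them, scoring goblet cells and viability. That check matters because support for this approach is slim, and plenty of decreases are ordinary consumption.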